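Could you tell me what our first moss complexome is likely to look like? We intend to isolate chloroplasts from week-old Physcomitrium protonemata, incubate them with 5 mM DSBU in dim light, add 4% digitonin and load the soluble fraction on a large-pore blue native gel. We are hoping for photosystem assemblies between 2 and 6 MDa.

You will be gluing things in place and then trying to lift them out gently. Where molecules are closely packed, the glue can catch their neighbours too, until very little comes free.

That probably explains why your DSBU dose leaves digitonin lanes from Arabidopsis chloroplasts practically empty. I can't be certain for moss, but I would anticipate a nearly blank lane, which would say nothing about whether your assemblies exist.

Dodecyl maltoside is unlikely to help much at those sizes. Try SDS, since covalently joined subunits no longer need a mild detergent. Reduce DSBU to 1 mM and compare SDS with digitonin by mass spectrometric signal and cross-link counts in your range, including an SDS sample without linker. For the SDS arm, extract at 1% for 20 minutes at room temperature, omit all Coomassie, and put 0.1% SDS in the cathode buffer.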